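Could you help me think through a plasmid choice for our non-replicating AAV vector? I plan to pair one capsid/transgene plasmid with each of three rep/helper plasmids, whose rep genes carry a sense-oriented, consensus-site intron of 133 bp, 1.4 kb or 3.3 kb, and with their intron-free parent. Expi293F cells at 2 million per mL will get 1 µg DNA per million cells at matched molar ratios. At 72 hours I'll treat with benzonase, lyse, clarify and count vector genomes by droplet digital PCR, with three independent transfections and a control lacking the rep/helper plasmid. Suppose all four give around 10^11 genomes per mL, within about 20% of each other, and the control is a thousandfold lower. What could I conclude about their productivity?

Let's put output beside input. We have 10^11 genomes per mL from 2 million cells, or roughly 50,000 per starting cell, which is a normal AAV yield. We also added 2 µg of DNA per mL, which means roughly 10^11 transgene plasmids per mL. Leftover plasmid could therefore make all four conditions look equal, especially with benzonase added before lysis. But our control receives the same transgene plasmid and processing and reads only 10^8, so carryover is about 0.1% of the signal. Benzonase also keeps working after ordinary lysis unless it is removed or inhibited, clearing unpackaged replicated genomes as well.

Next we ask whether a long intron could starve the system of Rep. At roughly 2 to 3 kb per minute, transcribing another 3.3 kb takes a minute or two, against 72 hours of production. That is an ordinary length for a human intron, and consensus sites in the sense orientation should splice efficiently. Rep might fall somewhat without becoming limiting, but any fall that seriously harmed production would appear in our titres.

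Finally, a fixed DNA mass means fewer copies of larger plasmids. If the pair totals roughly 20 to 25 kb, adding 3.3 kb costs us about 12 to 14% of the copies. That could contribute to the observed spread, but cannot conceal a severalfold difference.

We can conclude that all three intron plasmids give about the same genome yield as their parent under these conditions, with no substantial penalty up to 3.3 kb. We shouldn't rank them on differences of 20%. If the aim is to discourage replication-competent AAV by making rep-containing recombinants too large to package, the 3.3 kb version is the sensible one to advance, with that benefit and vector potency measured separately.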